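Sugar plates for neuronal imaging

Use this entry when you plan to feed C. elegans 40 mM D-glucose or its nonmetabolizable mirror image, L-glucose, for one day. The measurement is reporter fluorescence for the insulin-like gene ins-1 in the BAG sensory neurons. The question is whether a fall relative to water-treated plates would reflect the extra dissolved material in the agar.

1. Prepare 40 mM sorbitol plates as well. Both glucoses dim this worm reporter and sorbitol does not, so L-glucose alone makes a nonosmotic response look osmotic.
2. Run water and all three solutes together, so that daily variation cannot mimic a treatment effect.
3. Compare each glucose with water and sorbitol using confidence intervals, because sorbitol missing significance is insufficient evidence.
4. If L-glucose differs from both, subtracting it would erase real signal. Take sorbitol as your osmotic control.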